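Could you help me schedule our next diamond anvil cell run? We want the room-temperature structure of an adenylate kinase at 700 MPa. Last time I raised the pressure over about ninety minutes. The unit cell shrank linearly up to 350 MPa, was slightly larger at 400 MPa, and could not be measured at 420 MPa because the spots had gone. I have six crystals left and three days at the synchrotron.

The cell grew while you were squeezing it. That break suggests a conformational transition, and your ramp may have left a mixture of conformers that destroyed the lattice order. The usable range could extend far beyond 420 MPa if you give the crystal a long rest before it reaches that region.

On day one, load a fresh crystal stabilized in your pressure medium and take it to about 280 MPa. This is two-thirds of the failure pressure and within your linear range. Leave it for 12–16 hours, and keep it even if diffraction weakens. Don't spend that night creeping through 400 MPa or waiting at 700 MPa, since neither is an established substitute.

On day two, check for pressure drift and go up. Increments of 50 MPa every 5–10 minutes are sensible, though untested. Collect after pressure and cell dimensions stop changing.

Support for this approach is limited, so save the second night for a new crystal with a longer or lower hold. If the protein unfolds or its new shape cannot pack, waiting is unlikely to help.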